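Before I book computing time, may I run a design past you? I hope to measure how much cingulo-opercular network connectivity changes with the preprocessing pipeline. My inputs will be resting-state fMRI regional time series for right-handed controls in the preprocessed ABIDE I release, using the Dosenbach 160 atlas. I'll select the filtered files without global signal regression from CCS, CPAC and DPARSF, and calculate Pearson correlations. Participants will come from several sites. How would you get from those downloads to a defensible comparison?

Your three pipelines are CCS, CPAC and DPARSF, and their filtered regional series without global signal regression really are band-passed in this release. The trouble with these downloads arises when NIAK is included. Its corresponding "filtered" series are not band-passed and equal its unfiltered ones, so a comparison by label mixes pipeline with filtering. You use no NIAK files, so you can start directly on the analysis.

1. Keep participants who have files from all three pipelines. Apply one set of quality and motion criteria, so that every pipeline is represented by the same people.

2. Fix the list of cingulo-opercular regions in advance, and use it throughout. If you exclude a region for poor coverage, exclude it from all three versions.

3. For each person and pipeline, calculate the Pearson correlation between every pair of regions. Apply the Fisher transformation, z = arctanh(r), before averaging.

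4. Average the connections within the network, leaving out each region's correlation with itself. Separately average those between its regions and the rest of the brain. Subtract the second mean from the first. This contrast helps distinguish a better-defined network from a general rise in correlations.

5. Calculate each person's differences for CCS minus CPAC, CCS minus DPARSF and CPAC minus DPARSF. Pairing matters because the same scan underlies all three values. Report mean differences with confidence intervals, allow for site, and correct for the three comparisons if you test significance.

6. Interpret the gaps as differences between whole pipelines. To attribute one to a particular step, such as nuisance regression or registration, you would need to vary that step alone.

Your design already compares filtered data with filtered data. Book the computing time and run it on the files you have chosen.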